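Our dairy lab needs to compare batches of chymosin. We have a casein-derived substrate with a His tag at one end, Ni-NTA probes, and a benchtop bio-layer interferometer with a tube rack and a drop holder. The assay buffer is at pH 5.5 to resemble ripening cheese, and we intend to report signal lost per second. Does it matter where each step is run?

Yes, it matters a great deal. At that acidity, probes shed uncut substrate into a 250 µL tube, making every batch look stronger than it is. In a 4 µL drop, the shedding effectively halts. After loading, wash for 60 seconds in a tube and 30 seconds in a fresh drop, then replace that drop with chymosin and fit the first linear decline. Expect the drop wash to flatten, and do not apply the tube's drift as a correction. This has not been widely tested, so make sure a drop without enzyme stays level with your substrate.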